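**Timing meiosis I in budding yeast mad1Δ and mad2Δ cells**

In live imaging of budding yeast meiosis, it is natural to score metaphase I when the kinetochore cluster splits in two, and anaphase I when Cdc14 leaves the nucleolus. In SK1 cells carrying Cdc14-GFP and Mtw1-tdTomato, imaged every 15 minutes, wild type and mad3Δ keep that order. In mad1Δ and mad2Δ, Cdc14 release frequently comes before splitting, so the anaphase marker precedes the metaphase marker.

These two mutants also take longer than wild type to get from prophase exit, when kinetochores recluster, to splitting. Yet their total time from reclustering to Cdc14 release is shorter, so the total hides the delay. Metaphase I itself is shortened to a similar degree in mad2Δ and mad3Δ, and probably in mad1Δ too.

The reversal and the delay come from losing a Mad1/Mad2 function that Mad3 does not share. Checkpoint loss alone does not produce them, since mad3Δ shows neither. One possible but unproven explanation is that Cdc14 escapes early and reverses phosphorylations needed to reach metaphase I, although a biorientation defect could instead make splitting a late marker of metaphase.

Time the interval from reclustering to splitting separately from metaphase I. Plot Cdc14 release time minus splitting time for each cell, where negative values reveal the reversal. Include mad3Δ as the control for checkpoint loss.

Cdc14 release remains a reasonable anaphase I marker in wild type and mad3Δ. Whether the reversal extends to mitosis, meiosis II, other strain backgrounds or other organisms isn't established, so don't assume the usual order holds there without Mad1 or Mad2.

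Bulk loss of the cohesin subunit Rec8, imaged as Rec8-GFP, is a usable alternative marker. It occurs at anaphase I onset in mad2Δ, but neither its behavior in mad1Δ nor its advantage over Cdc14 is established. To check it, image wild type and your mutant in sister strains carrying Mtw1-tdTomato with either Cdc14-GFP or Rec8-GFP. Confirm in each genotype that bulk Rec8 loss follows splitting and matches poleward separation of the kinetochores.

In mad1Δ and mad2Δ, don't take Cdc14 release alone as proof that anaphase I has begun. You can score anaphase I by bulk Rec8 loss in mad2Δ, and in mad1Δ once it passes that check.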